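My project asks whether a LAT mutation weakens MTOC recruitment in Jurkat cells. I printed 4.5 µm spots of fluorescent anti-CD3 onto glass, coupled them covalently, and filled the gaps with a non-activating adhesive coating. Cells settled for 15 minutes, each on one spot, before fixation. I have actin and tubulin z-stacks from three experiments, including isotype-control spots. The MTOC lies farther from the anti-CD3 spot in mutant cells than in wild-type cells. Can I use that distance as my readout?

Yes, you can. Distance to a stimulus becomes misleading when the stimulus is a small bead, because Jurkat cells can engulf it and bring it near the MTOC without a surface synapse. Your antibody spots are bonded to flat glass and stay outside the cell, so the distance means what you intend.

Proceed with the analysis you had in mind:

1. Hide the genotype labels and score every cell on a spot in randomly chosen fields, aiming for at least 70 per condition.
2. Measure the three-dimensional distance from the MTOC to the spot's center. In side views, a polarized MTOC should be over the spot and down at the glass.
3. Use the distribution on isotype-control spots to choose any cutoff.
4. Report MTOC height relative to cell height as well, since the mutant may spread less and remain taller.
5. Compare genotypes with each independent experiment as a replicate.

If the difference persists across experiments and after allowing for cell height, report that the mutation reduces MTOC polarization at 15 minutes.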